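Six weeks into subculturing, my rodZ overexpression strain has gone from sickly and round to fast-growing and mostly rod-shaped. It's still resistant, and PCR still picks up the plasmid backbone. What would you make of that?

Your culture has most likely been taken over by a mutant that no longer overproduces working RodZ. The antibiotic only selects for the marker, so any cell that sheds the burden wins, and neither resistance nor a backbone PCR tells you that the insert is intact.

The likeliest change is a deletion, insertion sequence or point mutation in rodZ or its promoter. Next comes reduced plasmid copy number or recombination into the chromosome, followed by a chromosomal suppressor that lets cells tolerate the excess. If the promoter is inducible, try fresh inducer and medium first, since failed induction would look the same.

1. Freeze the current culture, then streak it on selective plates and pick six to eight colonies. The remaining round cells suggest a mixed population, which would muddy bulk results.
2. PCR across the promoter and whole insert, using vector primers so that native rodZ doesn't amplify, with the original plasmid alongside. A shorter band suggests a deletion, a longer one an insertion, and no band a larger rearrangement. Sequence the products even if their size is right.
3. If the cassette is intact, compare expression with an early stock and the vector control by western blot or RT-qPCR. If it's low, check copy number by qPCR and sequence the whole plasmid.
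4. If RodZ is still high, put the recovered plasmid into fresh wild type. Round transformants point to a suppressor in your adapted strain. That could be worth genome sequencing against the parent, looking first at mreB, mreC, mreD, rodA and the PBP2 gene.

Whichever mutation it is, restart from your earliest frozen stock or fresh transformants. The lasting fix is a tightly controlled inducible promoter, kept off until the experiment. Failing that, use a weaker promoter, freeze several independent clones immediately, and use each within a few transfers, checking cell shape before every experiment. If this is a replicating plasmid in a cyanobacterium, less antibiotic may also ease the burden, since strong selection can favour more plasmid copies. Try twofold steps down to about a thirtieth of the usual dose, and pick one that keeps steady growth, the plasmid and raised RodZ over several transfers without lysis. Treat data collected since growth began improving as coming from a mixed population.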